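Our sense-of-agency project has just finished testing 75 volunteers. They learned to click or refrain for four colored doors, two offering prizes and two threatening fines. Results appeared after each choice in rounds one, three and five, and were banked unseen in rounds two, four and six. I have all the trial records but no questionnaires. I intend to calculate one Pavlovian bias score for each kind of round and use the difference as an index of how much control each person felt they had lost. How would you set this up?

Expect a higher score in the unseen rounds, but do not label the difference as lost control. Hiding results may make people feel less in control and lean more on the doors' learned values. It may also just make them wary of clicking. If clicking for prizes stays near ceiling, that wariness shows up mainly on the fine doors and raises the score with no stronger Pavlovian influence.

Start with each volunteer's accuracy for every door in every round. Calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), keeping seen and unseen rounds apart. An increase of around two fifths would be unsurprising, although that size is not well established and your own interval should guide you.

Next comes the most informative step, which is plotting the change for each door. The likely picture is steady go-to-win, poorer go-to-avoid, slightly better nogo-to-win and clearly better nogo-to-avoid. Show go minus nogo accuracy to reveal any broad retreat from clicking. Show overall accuracy as well, since it can climb along with bias.

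For inference, use a mixed model of accuracy ~ action × valence × round type × centered round number. Enter nogo, avoid and unseen as +0.5, with their opposites as −0.5. The action × valence × round type coefficient is then the added bias when results are hidden. Give it a random slope by volunteer if the data allow.

Your unseen rounds are later, and bias may grow with practice, so examine that trend and compare rounds two and four with those on either side. Then run a logistic version on single trials. If the increase disappears, it depends on the percentage scale, which weakens your proposed reading.

Finally, compare learning models in which round type changes the go bias, the Pavlovian weight, or both. Even if the Pavlovian weight changes, attributing that to agency requires a follow-up that measures or manipulates perceived control.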